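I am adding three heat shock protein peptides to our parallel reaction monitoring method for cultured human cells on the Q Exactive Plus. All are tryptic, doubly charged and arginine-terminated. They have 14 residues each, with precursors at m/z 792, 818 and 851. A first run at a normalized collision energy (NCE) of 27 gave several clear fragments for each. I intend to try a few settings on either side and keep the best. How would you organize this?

Your plan is sound. Searching around the customary setting goes wrong on this instrument mainly with short, doubly charged, arginine-terminated peptides near m/z 400-460. Those appear to cleave so readily that they favor a direct energy of 10-12, at or just above the minimum. Yours have 14 residues and lie around m/z 800, so that concern does not apply, and NCE 27 is a sensible center.

Inject the same sample at NCE 21, 24, 27, 30 and 33. Plot individual and total areas for the ten or so most intense fragments, and extend the series if either end comes out highest. Should you also try direct energies, give them their own series, because converted values are not reliably equivalent.

Look at the fragments in your cell digest and pick a quantifier free of interference. Take the setting that suits that ion while leaving the qualifiers strong enough for ratio checks. If it differs from 27, compare the two in triplicate. Peptides this long may gain nothing, in which case you can keep NCE 27.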